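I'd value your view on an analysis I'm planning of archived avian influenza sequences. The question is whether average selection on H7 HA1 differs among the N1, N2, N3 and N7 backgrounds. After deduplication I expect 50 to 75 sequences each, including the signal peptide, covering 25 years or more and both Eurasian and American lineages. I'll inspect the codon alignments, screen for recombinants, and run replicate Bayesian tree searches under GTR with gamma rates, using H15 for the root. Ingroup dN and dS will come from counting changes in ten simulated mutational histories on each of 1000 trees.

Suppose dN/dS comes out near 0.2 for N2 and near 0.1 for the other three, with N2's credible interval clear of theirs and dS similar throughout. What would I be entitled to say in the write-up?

Each counted substitution begins in a virus replicating in a particular host, and reaches the archive only if that virus is sampled. The neuraminidase label therefore carries an ecological history with it. Archived H7N2 is heavily represented by the long-running American live-bird-market lineage, and deduplication leaves its many near relatives in place. Adaptation to poultry, or dense sampling that captures mildly harmful variants before they are purged, could plausibly double dN/dS. This limits the explanation of a difference without erasing the difference itself.

At the tree stage, repeated synonymous changes can overwrite one another, particularly across the Eurasian–American split and on the branch to H15. The outgroup branch is excluded from the counts, however, and most ingroup branches are short. At roughly 0.005 substitutions per site per year, branches spanning a few years are far from saturation, and simulated histories under GTR with gamma rates allow for multiple hits. To produce this result, N2 would have to lose about half its synonymous changes relative to the others. Similar dS and a deep split shared by all four sets argue against that.

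Finally, the counts are averaged over a region that includes the signal peptide. It contributes only about 5% of the codons, so its ratio would need to be higher by roughly 2 in N2 alone to supply the gap, which is unlikely.

The write-up can state that, in the sampled H7 viruses, average HA1 dN/dS, including the signal peptide, is about twice as high on N2 as on N1, N3 or N7, owing to greater nonsynonymous change, with purifying selection predominating throughout. This is an association with background. It does not distinguish relaxed constraint from positive selection at some sites, or show that N2 causes the difference, so host and lineage composition should be reported alongside it.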